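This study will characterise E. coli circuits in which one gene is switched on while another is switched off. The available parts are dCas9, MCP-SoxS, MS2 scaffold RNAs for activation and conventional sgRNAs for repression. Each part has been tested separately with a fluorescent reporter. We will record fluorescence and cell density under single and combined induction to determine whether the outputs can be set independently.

Before collecting data, we will move every repressing spacer onto the activator's MS2 scaffold. Conventional sgRNAs seem to monopolise shared dCas9, which can largely abolish activation even when they target nothing. Position will determine function, with activators about 81 bases upstream of the transcription start and repressors downstream of the promoter, where recruited SoxS does not prevent silencing. Because findings differ among laboratories, we will verify each knockdown and induce a targetless guide alongside the activator. Outputs will count as independent only if activation holds. Otherwise, we will reduce repressing guide expression and retest.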